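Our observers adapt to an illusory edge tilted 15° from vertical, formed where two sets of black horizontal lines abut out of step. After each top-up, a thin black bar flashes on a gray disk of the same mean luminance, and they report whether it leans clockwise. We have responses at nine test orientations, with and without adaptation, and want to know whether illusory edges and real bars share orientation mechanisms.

Start from the responses. At test orientation x, P(clockwise) = 1/(1 + exp(−a(x − b))), and the aftereffect is Δ = b(adapted) − b(baseline).

Observers adapt to a whole display, and Δ shrinks when the test's background differs, even at equal mean luminance. As a sketch, write Δ = T × S, where T is transfer between contour types and S increases with background similarity. Going from lines to gray can lower S enough to hide a real T. Dividing by a bar-to-bar aftereffect cannot cancel S, because that condition has matched backgrounds.

So keep S high. Copy the inducers' orientation, width, spacing and luminance, keeping the field luminance and aperture. Remove the offsets, place these continuous lines midway between the adaptor's line positions, and draw the bar on top.

Then vary S within observers by also testing on gray and on short vertical lines of equal mean luminance. Give each background its own baseline, so that additive biases cancel.

The evidence comes from few observers and S has no established measure, so estimate the matched-minus-mismatched difference yourself.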